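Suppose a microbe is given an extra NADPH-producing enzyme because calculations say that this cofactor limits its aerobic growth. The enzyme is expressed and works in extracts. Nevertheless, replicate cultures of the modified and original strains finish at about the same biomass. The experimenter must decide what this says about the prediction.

Let the parent's biomass be P, and let additional NADPH multiply it by b. The enzyme may also raise reactive oxygen species (ROS), especially on a respiratory inhibitor such as formate, leaving only a fraction d of that potential biomass. The modified strain reaches Pbd. A tie therefore establishes only that bd is near one, which fits either no effect or two opposing effects.

To separate them, give both strains an antioxidant. Let its general effect be a, and let it change d to d′. The protected cultures reach Pa and Pabd′. Against solvent-matched controls, the interaction is

I = (Pabd′ / Pa) / (Pbd / P) = d′ / d.

General stress relief cancels out. Thus I > 1 indicates relief specific to the construct, while bd′ > 1, meaning that it beats the protected parent, shows an actual benefit. Require both, using at least three independent clones and a confidence interval on log I.

Evidence for such masking is limited, and laboratories see ROS move in both directions. Measure them in all four conditions, because protection that leaves them high settles nothing.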